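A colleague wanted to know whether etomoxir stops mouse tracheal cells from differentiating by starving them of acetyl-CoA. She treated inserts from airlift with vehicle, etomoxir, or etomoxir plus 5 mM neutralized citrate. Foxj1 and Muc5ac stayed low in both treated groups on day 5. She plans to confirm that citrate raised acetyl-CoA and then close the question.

She should test citrate alone on those markers before measuring metabolites. Even neutralized, 5 mM citrate or acetate can block differentiation, perhaps by restraining fatty acid oxidation, so rescue can fail despite delivering acetyl-CoA. If citrate suppresses the markers, she should retry with less.

Separately, she should inhibit SLC25A1 or ATP citrate lyase without etomoxir to see whether restricting cytosolic acetyl-CoA reproduces the defect. This can reduce ciliation, but labs disagree. Before accepting a null, she should confirm depletion in her own cultures through histone acetylation and try knockdown or BMS-303141.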